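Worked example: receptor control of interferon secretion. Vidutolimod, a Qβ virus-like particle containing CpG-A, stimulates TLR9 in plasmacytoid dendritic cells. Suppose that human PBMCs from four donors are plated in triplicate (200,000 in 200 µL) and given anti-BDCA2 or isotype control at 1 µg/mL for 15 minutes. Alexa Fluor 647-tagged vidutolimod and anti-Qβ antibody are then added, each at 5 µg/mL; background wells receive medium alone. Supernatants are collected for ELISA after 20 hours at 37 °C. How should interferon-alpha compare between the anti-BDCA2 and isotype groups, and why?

Start with what happens in the isotype wells. Anti-Qβ coats the particles, plasmacytoid dendritic cells take up the complexes, and CpG-A reaches endosomal TLR9, a strong stimulus for interferon-alpha. BDCA2 is an inhibitory receptor on these same cells. Antibody ligation signals through the associated FcRγ chain and Syk, suppressing TLR9-driven interferon production. Fifteen minutes at 1 µg/mL should be enough to engage it, particularly as the antibody stays in the culture.

One thing to consider is the dye, which could mask Qβ epitopes or alter uptake. Both groups receive the same tagged preparation, so a change in potency is shared. It needn't cancel exactly, since a weaker stimulus may be easier to suppress, but to erase the comparison it would have to leave the isotype wells almost unstimulated. That is unlikely with ordinary labelling of a capsid that has about 180 subunits and is offered ample antibody. Absolute yields might differ from those with untagged particles, but the direction should hold.

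The other difference is that anti-BDCA2 binds the cell, whereas the isotype does not. Besides signalling, it drives BDCA2 internalisation and, depending on its Fc, may occupy or remove neighbouring CD32a, reducing capture of the complexes. This effect would not cancel against the isotype and could contribute appreciably, but it also lowers interferon. It limits how precisely you can assign the mechanism without changing the prediction.

You should therefore expect substantially less interferon-alpha with anti-BDCA2 than with isotype, and little or none in the medium-only wells. Donors will probably differ widely in absolute output while showing the same direction of change. The established explanation is BDCA2-mediated inhibition of the TLR9 response, possibly reinforced by reduced particle uptake, although the ELISA alone cannot separate the two.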